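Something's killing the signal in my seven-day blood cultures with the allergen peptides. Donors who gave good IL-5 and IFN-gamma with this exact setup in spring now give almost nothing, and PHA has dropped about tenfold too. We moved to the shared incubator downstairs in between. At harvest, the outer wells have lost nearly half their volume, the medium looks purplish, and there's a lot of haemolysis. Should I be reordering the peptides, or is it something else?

It's almost certainly the incubator, so hold off on reordering. Bad peptides wouldn't reduce the PHA response. Losing half the volume points to poor humidity, which concentrates the salts and damages cells, while purple medium means it has gone alkaline, usually from too little CO2. Together they would explain the haemolysis and lost cytokines.

Start with the water tray, which may be empty, and check that the door seals. Then check the gas supply and measure CO2 with an independent analyser, since the display can read 5% when the sensor has drifted. Frequent door opening causes both problems, so use the back of a shelf or a quieter incubator. Leave a logging thermometer inside too, as overheating also lyses red cells.

For a quick test, put a plate of medium in there and another in a trusted incubator, weighing both before and after two or three days. Look at the colour immediately, because medium turns pinker on the bench anyway. Weight loss shows evaporation, and purple medium in wells that are still full implicates CO2. If it goes purple in both incubators, try a fresh bottle and check that its bicarbonate content suits 5% CO2.

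For the next run, use only the inner 60 wells and fill the outer ones with 200 µL of sterile water or PBS. Keep the lidded plate in a loosely covered box with a dish of sterile water, so gas can still exchange. Before using more study samples, split fresh blood from one or two of your spring responders between the two incubators, with unstimulated, PHA and peptide wells.

If PHA stays low in both, replace the medium and PHA, and run a saved spring supernatant to check the ELISA. Only if PHA recovers and the peptide responses don't would I try fresh peptides, bearing in mind that pollen responses can fall out of season. Repeat the affected cultures, because correcting for volume won't rescue those data.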